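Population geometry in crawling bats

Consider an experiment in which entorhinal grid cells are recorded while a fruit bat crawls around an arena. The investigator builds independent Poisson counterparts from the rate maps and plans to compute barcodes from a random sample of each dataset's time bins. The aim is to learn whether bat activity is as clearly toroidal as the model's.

Crawling bats lack the sustained theta rhythm of running rats, and this may affect which bins reveal a torus. In rats, the most active vectors expose it, probably because they fall on shared oscillatory peaks, while random bins largely obscure it. Non-oscillating Poisson cells behave the other way around. Random sampling thus cannot be presumed impartial, although the reversal is not established in bats.

Make the primary analysis a crossed design. From movement periods in both recording and model, extract equal numbers of highest-activity and random vectors, for example 15,000 each. Treat a second simulation likewise, after multiplying all its rates by a common rectified sum of cosines with mean one. Use frequencies from the bat's spike spectra. If there are no peaks, say so, and treat this control only as an illustration of what rhythm would do.

Process all subsets identically through H2, compare H1 and H2 with shuffles, and repeat for about 20 simulations and draws. Tabulate both rules. Failure under one does not establish that the bat lacks a torus.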